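Does a reaction stop because we have written down its finishing time? Take SpyCatcher and SpyTag, proteins that lock together for good. Boil them in detergent, put the tube away, and the unjoined ones may continue coupling, perhaps after refolding. Wherever capable reactants remain mixed, later product can creep in.

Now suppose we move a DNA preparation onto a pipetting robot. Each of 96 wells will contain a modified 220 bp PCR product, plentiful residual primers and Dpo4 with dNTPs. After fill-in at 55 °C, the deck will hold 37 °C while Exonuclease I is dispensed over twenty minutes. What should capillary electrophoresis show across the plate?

Again we have leftovers sharing a container, free to react. The primers are our unjoined proteins, and the warm deck is our storage. I would expect short extra peaks, perhaps largest in the last wells, which you might blame on faulty dispensing. That gradient is a guess, so compare identical first and last wells.

The chemistry is established, though. At 37 °C, Dpo4 can copy briefly paired primers into dimers, and Exonuclease I cannot touch double strands. Unlike a faster gel for our proteins, faster pipetting is no assured cure, because extension competes during digestion too. Unless PCR has made the primers undetectable, program a column-plate purification immediately after fill-in to strip out polymerase and dNTPs. Then add magnesium-containing buffer, and dispense the exonuclease last.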